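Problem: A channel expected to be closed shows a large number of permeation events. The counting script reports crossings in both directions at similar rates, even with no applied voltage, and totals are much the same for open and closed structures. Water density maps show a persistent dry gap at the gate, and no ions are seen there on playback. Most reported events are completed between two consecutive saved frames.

The script is almost certainly counting jumps across the periodic boundary as permeation. An ion leaving the top of the box reappears at the bottom, so a test that only asks whether it changed sides of the membrane records a crossing. That explains the single-frame events and the similar totals for open and closed structures. The dry, ion-free gate suggests that the channel really is closed.

To confirm it, print the z coordinates before and after a dozen reported events. Boundary jumps will show a displacement close to the full box height, with the ion far from the protein in both frames.

Fix the count by requiring an ordered passage. First make the protein whole, centre it and wrap the ions into the box. Then track each ion through three regions: below the gate, inside the pore and above the gate. Count an event only when it enters from one side, passes through the gate within a cylinder around the pore axis, and leaves on the other side. Reset its history whenever it moves more than half the box height between frames. Put the entry and exit planes a few ångströms beyond the gate so that rattling isn't counted, and define them relative to the protein.

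If the flagged ions aren't at the box edges, check for membrane drift past fixed planes, or for ions being tracked by their position in a changing selection instead of by atom index. Real transits can also be missed if frames are too sparse, so save ion coordinates every 10 to 20 ps in future runs.

Test the revised script on the existing trajectories and watch a few surviving events. The closed structure should give essentially none, and the open one may give only a few at zero voltage, with no net flux on average. For a positive control, run the open structure under voltage and compare the count with the integrated ionic charge displacement.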